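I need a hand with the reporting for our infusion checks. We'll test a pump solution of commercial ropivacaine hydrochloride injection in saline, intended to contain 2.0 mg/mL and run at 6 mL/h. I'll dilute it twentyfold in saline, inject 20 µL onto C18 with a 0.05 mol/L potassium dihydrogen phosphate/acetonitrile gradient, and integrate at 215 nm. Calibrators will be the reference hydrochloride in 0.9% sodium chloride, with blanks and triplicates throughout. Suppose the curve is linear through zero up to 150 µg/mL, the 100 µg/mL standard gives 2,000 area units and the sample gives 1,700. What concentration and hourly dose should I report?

Reading a sample against external standards assumes that both respond and are recovered alike. Here both are ropivacaine hydrochloride in saline, and the injection's few simple excipients are diluted twentyfold. There is no extraction step, and adsorption of this soluble salt should be negligible at these concentrations, so neither matrix nor handling plausibly explains a 15% shortfall.

The diluted sample contains 1,700/2,000 × 100 = 85 µg/mL, within your linear range. Multiplying by 20, report **1.7 mg/mL as ropivacaine hydrochloride**, which gives **10.2 mg/h** at 6 mL/h. That is 85% of the intended 2.0 mg/mL and 12 mg/h.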